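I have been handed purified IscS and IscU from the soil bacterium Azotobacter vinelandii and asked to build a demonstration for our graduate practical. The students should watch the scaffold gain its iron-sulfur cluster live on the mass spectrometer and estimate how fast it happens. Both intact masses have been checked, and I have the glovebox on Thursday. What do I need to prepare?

The enzyme has to work in whatever I spray, so the buffer comes first. Our stock ammonium acetate inhibits IscS-driven assembly, however good the peaks look. I will make deoxygenated 200 mM ammonium formate, pH 8.0. Formate costs some activity too, and I don't know how much for this pair. Before the class, I will follow anaerobic assembly at 456 nm in both formate and Tris/NaCl and take the ratio of initial slopes. Students can then check their MS curves against the optical formate trace and label their rates as specific to that buffer.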